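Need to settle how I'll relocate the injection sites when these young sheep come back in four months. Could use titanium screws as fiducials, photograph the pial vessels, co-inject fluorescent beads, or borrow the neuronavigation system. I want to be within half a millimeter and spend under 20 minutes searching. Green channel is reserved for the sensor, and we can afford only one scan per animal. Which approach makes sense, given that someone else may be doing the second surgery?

I'll use pial vessel photographs as the main map, with two or three titanium screws to guide the reopening. These sheep will grow enough in four months that the screws could shift by millimeters relative to cortex, whereas vessel branch points move with the tissue and should get me within half a millimeter.

Neuronavigation is typically good to only 1 to 2 mm, and a scan from the first surgery would be out of date. I'll save the one scan for just before the second surgery, to check sulci and screws if needed.

At injection, I'll take an overview and a close-up of each pipette in place, with a scale and orientation marker, and record distances to three nearby branch points. Because the spacing may stretch, the branching pattern takes priority over the measurements. A nonadherent dural substitute should help keep the surface readable.

Scarring is the main risk, so far-red beads are my backup, provided the surgical scope can detect them and a pilot shows no bleed-through or effect on expression. They belong in a shallow deposit at a recorded offset, keeping them out of the imaging field. The sensor's own fluorescence may give final confirmation.

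For the handover, I'll make one annotated sheet per animal in the surgeon's orientation, then have a colleague locate the sites on an unmarked photograph within 20 minutes. The sheet will say to follow a missing site's vessels to the rim and extend the opening there, since a growing skull can cover it. In young minipigs that tends to be the lateral rim, but sheep may differ.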